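A skin biologist would assume that the shaded side of an irradiated mouse ear is a perfect control. But I read that its deep pigment drops, nobody knows why, while the lit side darkens. Comparing the two inflates the gain.

Bat researchers likewise treat skin temperature before evening flight as the warm standard. At cool sites it can be low, so torpor goes uncounted. Both comparisons trust a benchmark that the conditions have shifted.

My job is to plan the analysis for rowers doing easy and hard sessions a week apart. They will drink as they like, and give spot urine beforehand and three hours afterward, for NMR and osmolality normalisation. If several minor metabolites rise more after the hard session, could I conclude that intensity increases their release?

My benchmark can shift with the treatment as well. Osmolality is my shaded side, and thirst is what moves it. A signal stuck at background would quadruple if hard rowing and heavy drinking took urine from 880 to 220 mOsm/kg, but only double if easy rowing took it to 440. I would have an intensity effect made of water.

Sham animals or a warmer benchmark fix those other cases, but my easy session can't fix this, since its dilution may differ. I need evidence that each metabolite stays quantifiable in the most dilute samples and tracks osmolality before division. I'll inspect those fits, tally low values by session and time, and leave nondetects censored. Then I'll plot log concentration against log osmolality, including within each group, because a real increase could flatten the overall line. I'll normalise reliable metabolites with slopes near one, and examine flat ones undivided.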